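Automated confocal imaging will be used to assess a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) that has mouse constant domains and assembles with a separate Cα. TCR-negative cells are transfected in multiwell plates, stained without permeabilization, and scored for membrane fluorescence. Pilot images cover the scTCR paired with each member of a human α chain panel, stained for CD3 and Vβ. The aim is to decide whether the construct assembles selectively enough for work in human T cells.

The primary analysis will use wells containing competing chains. Whatever the detector, a lone α usually carries this scTCR to the membrane because neither has another partner. Pilot wells will therefore not determine rejection.

Replicate wells will contain scTCR alone, with Cα, with α, with α and β, and with α and Cα both with and without β. The panel will include parental α. The β will be full-length, nonparental and from another Vβ family.

Background-subtracted membrane intensity for the scTCR's Vβ in α-plus-β wells will be divided by that in Cα wells, with scTCR alone as background. This unvalidated ratio has no cutoff and will be interpreted against variation between transfections. CD3 will be excluded because ordinary αβ receptors also display it. Wells containing both α and Cα will be judged by retained cognate multimer binding.

A duplicate plate will use a CDR3α point mutant that expresses with Cα but binds no multimer. Staining restored by parental α will count as Vα replacement.

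A low ratio, little replacement under competition and strong intended binding will advance the construct to primary T cells, where mutant plus parental α will be compared with mutant plus Cα.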